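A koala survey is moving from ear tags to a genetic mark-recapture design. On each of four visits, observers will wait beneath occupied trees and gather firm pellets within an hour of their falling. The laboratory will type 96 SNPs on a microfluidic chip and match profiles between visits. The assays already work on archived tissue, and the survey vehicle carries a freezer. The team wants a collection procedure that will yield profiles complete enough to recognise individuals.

The koala's own cells lie mainly on a pellet's surface, while the bulk holds leaf residue, microbes and PCR inhibitors. A chip assay, like any targeted assay, calls a locus only when enough amplifiable host copies reach it. Collection should therefore take as much surface and as little interior as possible.

Freezing and later shaving seems to achieve this, yet it can leave over half the loci uncalled. Moving liquid reaches the whole fresh surface without cutting into it, which is probably why washing can approach tissue call rates. Soaking alone helps little, so agitation is essential.

The procedure follows. Put one fresh pellet in a roomy tube containing the kit's starting volume of lysis buffer, such as 800 µL of CD1 for PowerFecal Pro. Shake without breaking it, remove it, and promptly freeze the liquid at −20°C. Extract that liquid within a month.

Evidence across kits and platforms is thin, so pilot this on your chip. Divide each sample's uncalled loci by 96, and confirm that duplicate pellets give matching genotypes.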